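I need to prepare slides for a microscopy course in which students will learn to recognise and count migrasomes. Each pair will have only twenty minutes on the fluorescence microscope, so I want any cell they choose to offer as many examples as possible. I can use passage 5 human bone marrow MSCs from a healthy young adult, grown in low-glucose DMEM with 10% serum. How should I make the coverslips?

The standard choice would be fibronectin, but it would give my students fewer migrasomes per cell than they could have. These MSCs carry more at 24 hours on poly-L-lysine, and they do not need to crawl to make them. I will coat the glass at 5 µg/cm², fix after about a day and stain with fluorescent wheat germ agglutinin. Beforehand I will check my cells against fibronectin at the same dose, counting at least 50 cells per coating in each of two independent cultures. Unless poly-L-lysine fails to come out ahead, the class set goes on it.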